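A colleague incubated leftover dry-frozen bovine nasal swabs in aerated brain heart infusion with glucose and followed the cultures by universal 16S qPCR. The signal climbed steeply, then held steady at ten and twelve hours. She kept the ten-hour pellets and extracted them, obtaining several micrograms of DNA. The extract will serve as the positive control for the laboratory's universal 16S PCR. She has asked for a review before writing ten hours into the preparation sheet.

The ten-hour harvest is sound. Stopping at the total plateau causes trouble when particular species must be detected, since a late grower such as *Histophilus somni* can keep rising for several more hours. Such work needs species-specific curves from known-positive swabs.

This extract, however, only has to amplify with universal 16S primers. Any ordinary bacterial mixture will serve, and she measured exactly the signal she needs. She should record ten hours, confirm that a working dilution amplifies beside a clean no-template control, and freeze the DNA in aliquots.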